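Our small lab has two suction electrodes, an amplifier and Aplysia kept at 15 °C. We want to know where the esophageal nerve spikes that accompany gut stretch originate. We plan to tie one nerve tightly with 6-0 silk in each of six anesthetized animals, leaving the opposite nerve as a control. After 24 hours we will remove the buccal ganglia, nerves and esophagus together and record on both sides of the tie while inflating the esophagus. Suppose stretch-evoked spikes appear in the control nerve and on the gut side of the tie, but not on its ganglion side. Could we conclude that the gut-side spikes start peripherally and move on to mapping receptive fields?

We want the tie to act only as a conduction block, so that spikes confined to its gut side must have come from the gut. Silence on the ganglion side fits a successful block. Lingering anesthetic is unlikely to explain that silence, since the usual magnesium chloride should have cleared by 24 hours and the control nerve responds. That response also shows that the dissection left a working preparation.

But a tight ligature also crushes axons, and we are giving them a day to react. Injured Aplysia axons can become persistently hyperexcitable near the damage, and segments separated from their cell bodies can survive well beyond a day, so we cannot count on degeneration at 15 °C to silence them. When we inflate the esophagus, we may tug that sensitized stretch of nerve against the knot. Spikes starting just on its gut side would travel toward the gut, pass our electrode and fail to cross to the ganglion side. Could that account for the whole result, though? The control nerve has no knot, and it also fires when we inflate. In a preparation containing only ganglia, nerves and esophagus, that points to stretch being detected in the gut and signaled along these nerves. Even reflex output from the ganglia would need such input first. The tied nerve serves the same organ, and its gut side is still attached to its endings. For the knot to be the real source, those endings would have to fall silent while the injury happened to imitate their response. We have no sign of either, and the survival of separated axons argues that the endings still work.

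The location of the block settles the main question. Spikes descending this nerve would show on the ganglion side and stop at the tie, and we see the reverse. A tight ligature interrupts conduction at once, so nothing has to degenerate for that reading to hold at 24 hours.

We can conclude that the gut-side spikes start peripherally and move on to mapping receptive fields, leaving the nerve slack as usual while we probe.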